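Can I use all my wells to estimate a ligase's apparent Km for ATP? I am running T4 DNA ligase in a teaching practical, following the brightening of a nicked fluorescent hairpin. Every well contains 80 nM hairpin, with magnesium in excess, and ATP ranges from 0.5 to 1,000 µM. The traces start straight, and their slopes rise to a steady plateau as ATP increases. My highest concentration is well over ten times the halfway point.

Yes, fit them all. High substrate becomes a readout problem in these assays when the beacon itself is concentrated, perhaps to several hundred nanomolar, and its fluorescence rises late. Your beacon stays at 80 nM while only ATP varies, and your traces start promptly, so that concern does not apply. Fit the initial slopes to v = Vmax[ATP]/(Km + [ATP]) by nonlinear regression, keeping the plateau points because they pin down Vmax. Report the result as the apparent Km for ATP at 80 nM DNA.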